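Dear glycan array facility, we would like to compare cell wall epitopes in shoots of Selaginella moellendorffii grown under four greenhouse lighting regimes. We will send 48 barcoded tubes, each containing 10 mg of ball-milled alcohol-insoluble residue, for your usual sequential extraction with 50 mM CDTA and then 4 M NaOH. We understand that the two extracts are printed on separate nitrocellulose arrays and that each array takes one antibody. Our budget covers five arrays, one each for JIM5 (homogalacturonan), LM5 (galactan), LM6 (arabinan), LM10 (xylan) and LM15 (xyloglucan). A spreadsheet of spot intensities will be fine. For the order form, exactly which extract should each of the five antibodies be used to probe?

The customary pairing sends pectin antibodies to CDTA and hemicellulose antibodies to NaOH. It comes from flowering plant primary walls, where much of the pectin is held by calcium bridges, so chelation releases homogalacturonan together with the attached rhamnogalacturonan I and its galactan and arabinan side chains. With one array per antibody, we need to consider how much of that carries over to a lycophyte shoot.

Your extraction is sequential, so pectin that resists CDTA gets a second chance to dissolve in 4 M NaOH. Could that be the larger share here? It could if something besides calcium holds it in the wall, and that would apply to homogalacturonan as well as to galactan and arabinan. Against this, alkali removes the methyl esters JIM5 prefers, so better recovery need not mean better signal.

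Principles cannot settle that balance, and we have to rely on the limited experimental findings for this plant. Its three pectin epitopes generally emerge poorly in CDTA and well in NaOH, with homogalacturonan remaining detectable by JIM5. The reason is unknown and the proportions are only roughly established, though test spots of the two extracts would show the split in your material. Xylan and xyloglucan behave conventionally, appearing almost entirely in alkali.

Please enter NaOH for all five: JIM5, LM5, LM6, LM10 and LM15. Choosing CDTA for any pectin antibody risks measuring a minor fraction. Describe the results as alkali-extractable epitope signals, since lighting could alter extractability as well as abundance.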